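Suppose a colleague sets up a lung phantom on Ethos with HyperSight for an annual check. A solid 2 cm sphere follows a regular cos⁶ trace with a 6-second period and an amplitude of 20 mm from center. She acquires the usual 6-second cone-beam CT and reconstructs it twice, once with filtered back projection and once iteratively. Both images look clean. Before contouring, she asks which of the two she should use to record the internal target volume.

She should use neither. With this target and motion, the envelope on a 6-second scan collapses to little more than the sphere, and switching reconstruction algorithms does not prevent it. She could miss about two-thirds of the volume while the two images agree with each other. The likely explanation is that the sphere passes through the inhale positions in too few projections.

The change that matters is acquisition time. She should rescan for about 60 seconds, which closely recovers the volume on a 4DCT maximum intensity projection for regular motion up to her 20 mm amplitude. Slowing the phantom's breathing is no remedy, since the collapse occurs at periods from 4 to 8 seconds.

She should register the new scan to the 4DCT on the phantom body, apply a −600 HU threshold, and edit by hand at level −375 HU and width 625 HU. The full path should span about 60 mm.

She should record the 60-second contour after checking it against the 4DCT, and leave the reference volume at its existing size.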